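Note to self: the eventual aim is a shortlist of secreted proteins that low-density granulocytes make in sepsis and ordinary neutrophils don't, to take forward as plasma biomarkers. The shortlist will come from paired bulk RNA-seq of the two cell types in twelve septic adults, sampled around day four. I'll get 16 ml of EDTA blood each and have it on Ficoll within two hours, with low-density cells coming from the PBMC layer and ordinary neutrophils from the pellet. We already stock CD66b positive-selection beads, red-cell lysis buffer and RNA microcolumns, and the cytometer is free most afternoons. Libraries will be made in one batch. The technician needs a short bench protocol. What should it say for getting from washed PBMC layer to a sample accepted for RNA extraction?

The shortlist will favour transcripts present in low-density cells and absent from pellet neutrophils. Only the low-density sample starts among monocytes and lymphocytes, so their carryover would look exactly like the result I want, and would recur across all twelve patients.

Would a customary 90% purity do? Mature granulocytes contain little RNA. If a mononuclear cell holds ten times as much, 10% contamination supplies about half the library, 5% about a third, and 1% about a tenth. Immature granulocytes should soften that imbalance, but I can't assume they dominate every sample. Bead selection therefore needs a measured acceptance limit.

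Adding more beads or incubating longer won't ensure purity, because capture levels off while nonspecific binding grows. Extra washes eventually cost more cells than they are worth. Two hours in EDTA seems tolerable and is shared by both fractions. Sixteen millilitres should usually supply enough for microcolumns in sepsis, and red-cell lysis is needed only for visibly red preparations.

The protocol should say to count the washed cells, resuspend them in cold buffer containing EDTA, and select with CD66b beads at the manufacturer's ratio and time. Reserve a small aliquot, then immediately lyse the rest in RNA lysis buffer and freeze at −80 °C. Run the aliquot on the cytometer that afternoon with a viability dye, CD45, CD15, CD14, CD3, CD19 and CD56, using CD15 because the beads may mask CD66b. Count CD14-bright monocytes as contaminants even when attached to granulocytes. Accept the lysate only with at least 90% viability, at least 98% granulocytes among live leukocytes, and no more than 1% mononuclear cells. Apply the same selection and limits to the paired pellet cells. I am confident that checking every sample is worth the effort, though the exact limits are my judgement and will reduce false candidates without eliminating them.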